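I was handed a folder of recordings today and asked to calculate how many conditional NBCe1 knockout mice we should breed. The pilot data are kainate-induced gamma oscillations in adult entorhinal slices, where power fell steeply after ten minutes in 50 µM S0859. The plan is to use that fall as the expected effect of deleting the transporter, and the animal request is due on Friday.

My calculation works only if the drug stands in for the deletion, and I cannot assume that. Gamma depends on fast inhibition, and this concentration of S0859 can wipe out postsynaptic GABA-A responses in minutes without inhibiting glutamate currents. Sample size scales with the inverse square of the effect, so if transport explains only half the fall, I need about four times as many mice.

The evidence is thin and comes from culture, so I will request a check in our slices at the pilot's dose and duration. We need whole-cell responses to focal 30 µM isoguvacine before, during and after treatment, with tetrodotoxin, set chloride and strong pH buffering. I will fit I = g(V − E_GABA) over several voltages and compare 1 − g_drug/g_baseline against vehicle. If there is a block, we will match it with gabazine and see whether gamma falls similarly.

For Friday, I will use the smallest biologically worthwhile effect and note that the pilot cannot separate receptor from transporter inhibition. We can credit NBCe1 only if knockouts show impaired pH recovery and weaker gamma with GABA-A conductance intact.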